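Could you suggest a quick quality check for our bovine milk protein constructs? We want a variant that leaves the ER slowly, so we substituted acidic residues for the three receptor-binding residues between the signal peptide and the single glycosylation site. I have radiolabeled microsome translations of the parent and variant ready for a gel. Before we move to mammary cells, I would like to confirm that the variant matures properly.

Ordinarily you would take a smaller band as proof of maturation, but that overlooks glycosylation. Acidic residues here can leave an intact sequon unused despite correct cleavage. The variant then runs 2–3 kDa below the parent, which can be glycosylated even with its receptor binding alongside during translation.

Prepare acceptor asparagine-to-glutamine copies of both. Compare protease-protected products on a long gel, before and after Endo H. A variant that matches both copies and does not shift, while the parent does, is cleaved but unglycosylated. Experience differs among labs, and acidic variants sometimes stay glycosylated, so check again in your mammary cells.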